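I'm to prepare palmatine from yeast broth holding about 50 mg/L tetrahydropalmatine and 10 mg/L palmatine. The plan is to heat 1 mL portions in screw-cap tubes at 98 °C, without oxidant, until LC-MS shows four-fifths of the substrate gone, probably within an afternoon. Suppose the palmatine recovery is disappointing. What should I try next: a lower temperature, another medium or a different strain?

All three options assume that the reaction would be over, yet my stopping rule only shows that it has begun. Meeting an early requirement says little about later ones. I'm reminded of Pseudomonas mutants in which an added copy of a chromosome partition gene can restore normal-looking protein levels while chromosomes still segregate badly. Nobody knows why, but the outcome clearly needs its own measurement.

My outcome lies four electrons away from the substrate, whose peak vanishes at the first chemical step. Much of the material probably lingers partly oxidized. If I called that degradation and eased off the heat, I could abandon most of the attainable palmatine. Unlike the bacterial defect, this shortfall often yields to patience: 36 hours can give about four times as much product as four.

So I'll try longer heating first. I'll keep 98 °C, match the air headspace, and pull replicate tubes at 0, 4, 12, 24, 36 and 48 hours. Net yields run from about a third to 80%, so I'll measure mine, subtracting the initial palmatine before dividing by initial substrate, in moles. I'll stop when samples many hours apart agree on palmatine within replicate error.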